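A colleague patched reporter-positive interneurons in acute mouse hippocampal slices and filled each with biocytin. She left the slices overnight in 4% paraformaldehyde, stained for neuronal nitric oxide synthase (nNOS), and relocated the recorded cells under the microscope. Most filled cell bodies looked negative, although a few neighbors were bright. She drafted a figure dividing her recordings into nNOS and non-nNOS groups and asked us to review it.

Antibody detection of nNOS depends on fixation, and 4% paraformaldehyde can hide around half the expressing somata while strong expressers still shine. Her negative group is therefore doubtful. She should fix new slices briefly in 1%, since cutting time alone may fail, piloting the duration beside 4% slices stained together. Pyramidal cells will then stain too, so she needs thin confocal planes and cannot use them as negatives. She should inspect the filled processes, which may stain alone, and treat 100 × positive somata / all filled somata as a floor.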